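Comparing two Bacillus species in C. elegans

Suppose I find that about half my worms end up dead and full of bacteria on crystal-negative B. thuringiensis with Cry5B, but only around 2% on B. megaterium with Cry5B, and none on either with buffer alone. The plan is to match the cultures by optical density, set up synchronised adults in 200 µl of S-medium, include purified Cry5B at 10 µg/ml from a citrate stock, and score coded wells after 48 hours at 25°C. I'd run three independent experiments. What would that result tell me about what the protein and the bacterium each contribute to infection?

The score requires both death and a body filled with bacteria, so Cry5B poisoning alone would not register. The main alternative is that toxin kills the worms and bacteria merely occupy the corpses. If any Bacillus could do that, both species should give similar counts at the same toxin dose. The contrast of 50% against 2% argues strongly otherwise. A species difference purely in corpse colonisation remains possible, but it would require many dead, unfilled worms on B. megaterium, which is easily noted during scoring.

Equal optical density also does not mean equal numbers ingested, since B. megaterium cells are larger. However, both are supplied in abundance, and a modest dose difference is unlikely to explain a roughly 25-fold gap.

The result would therefore support cooperation between protein and bacterium. Cry5B is required under these conditions, because crystal-negative B. thuringiensis causes no lethal infection with buffer alone, and the protein works when supplied externally, most plausibly by damaging the intestine. Cry5B is not enough to make any Bacillus an efficient pathogen: B. thuringiensis contributes additional properties, independent of its crystals, that let it exploit the damaged host and that B. megaterium largely lacks. The experiment does not identify those properties or establish exactly when invasion occurs relative to death.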